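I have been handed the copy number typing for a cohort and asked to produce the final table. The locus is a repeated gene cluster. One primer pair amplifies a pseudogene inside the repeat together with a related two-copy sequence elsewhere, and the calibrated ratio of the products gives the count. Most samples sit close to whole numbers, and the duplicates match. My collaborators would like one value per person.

First I need to measure other sites in the repeat, preferably in functional genes, including in the cleanest samples. I can use multiplex ligation-dependent probe amplification or about three ratio assays with non-overlapping primer sites and different reference loci. My present assay counts only copies that amplify. A variant under a primer, especially likely in a pseudogene, can hide one copy and give a perfect integer that is one too low every time. Neither duplicates nor confidence filters would reveal that.

Next I will tabulate signed differences between assays before averaging anything. If a subset reads one lower in a single assay, I will amplify those samples with outside primers, then clone and sequence the products. With N true copies, I expect the variant in about one of N target clones. Those clones should fail under assay conditions while normal ones amplify.

I cannot assume a dropout rate, since it depends on primers and population. Until independent markers agree, a three goes into my table as "3 detected, 4 not excluded", with no upward adjustment.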